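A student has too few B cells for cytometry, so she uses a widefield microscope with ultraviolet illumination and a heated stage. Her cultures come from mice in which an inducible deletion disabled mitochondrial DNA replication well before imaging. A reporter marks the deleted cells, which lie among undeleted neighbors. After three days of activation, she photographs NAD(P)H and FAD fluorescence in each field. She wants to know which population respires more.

Question 1. Can she rank the populations by FAD/(NAD(P)H+FAD)?

She cannot. The familiar rule that poor respiration lowers this ratio describes abrupt inhibition. B cells with a prolonged replication defect can remain about as dim in NAD(P)H as resting cells, while healthy neighbors brighten on activation. With FAD similar or greater, the poorer respirers then have the higher ratio. The cause lies in the cells, so changing instruments does not remove it.

Question 2. What should she do to tell them apart?

Above all, she should watch their response to oligomycin against properly controlled baselines. She needs resting and activated chambers, matched marker subsets, and reporter-negative neighbors as internal controls. Parallel chambers spend 45–60 minutes with or without glucose and stay at a fixed temperature.

She excites near 355 nm and images NAD(P)H through 450/50 and FAD through 560/40, having checked that neither reporter nor antibodies contribute. She calculates the ratio from background-subtracted population medians and reports each channel too.

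After baseline images, she adds oligomycin, titrating around 10 µM, and images until the signal levels off. Respiring cells brighten in NAD(P)H. High-ratio cells that stay dim are probably impaired. Next, about 5 µM FCCP should dim the controls again. If she finishes with 1 µM each of rotenone and antimycin A, she needs several frames to catch any passing overshoot in mutants.

In another starved chamber, she adds 10 mM glucose. Brightening NAD(P)H with a declining ratio demonstrates glucose use, which may be more pronounced in mutants.

Question 3. How far can she trust the answer?

Support for the reversal is thin, and other groups have had mixed results. She should size the effect from her own chambers and confirm it by oxygen uptake in sorted, pooled cells. Only biochemical assays can separate NADH from NADPH or show whether a dim pool is smaller or more oxidized.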